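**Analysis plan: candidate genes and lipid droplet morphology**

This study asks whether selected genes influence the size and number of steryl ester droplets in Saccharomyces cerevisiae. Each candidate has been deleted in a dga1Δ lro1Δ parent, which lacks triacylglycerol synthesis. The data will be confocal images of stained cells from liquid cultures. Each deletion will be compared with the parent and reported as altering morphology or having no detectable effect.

**Primary condition.** Conclusions will rest on cultures grown at 37°C for 24 hours. At the customary 30°C, droplets in this background are so sparse and small that even seipin deletion has little visible effect, and real defects could be missed. The higher temperature increases steryl ester stores and droplet abundance and brings out the seipin phenotype. Longer incubation is unnecessary.

**Cultures.** The parent, candidates and an otherwise identical sei1Δ or ldb16Δ control will each have at least three biological replicates. Overnight precultures will seed inositol-free synthetic medium (2% glucose) at OD600 0.1, shaken at 200 rpm. A duplicate set will remain at 30°C. Strains that lose viability or fail to reach stationary phase will be flagged as confounded.

**Measurement.** Cells stained with 1 µg/mL BODIPY 493/503 will be imaged through their full depth, at super-resolution if available. Maximum projections will be thresholded and split by watershed. Objects with circularity 0.8–1.0 will be sized by the major axis of a fitted ellipse, and the remainder reviewed for clustering. We will measure approximately 1,500 droplets per genotype and tally droplets in no fewer than 100 cells, including those with none.

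**Comparison.** Because very small and very large droplets can offset each other in an average, we will fit Gaussian and log-normal curves to diameters binned at 0.05 µm. The lower Akaike information criterion identifies the better fit. Parental sizes should be approximately Gaussian, while the positive control should depart from that shape.

**Validity.** A negative will be accepted only when the parent gains droplets at 37°C and the positive control is distinctly abnormal.

**Confirmation and limits.** Warming also shifts phospholipids, acyl chain saturation and diacylglycerol, and its benefit is unproven beyond the seipin complex. We will therefore retest without heat in cells lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Raffinose cultures will receive 2% galactose and be scored for delayed droplet appearance over the first hours and for morphology at 24 hours.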